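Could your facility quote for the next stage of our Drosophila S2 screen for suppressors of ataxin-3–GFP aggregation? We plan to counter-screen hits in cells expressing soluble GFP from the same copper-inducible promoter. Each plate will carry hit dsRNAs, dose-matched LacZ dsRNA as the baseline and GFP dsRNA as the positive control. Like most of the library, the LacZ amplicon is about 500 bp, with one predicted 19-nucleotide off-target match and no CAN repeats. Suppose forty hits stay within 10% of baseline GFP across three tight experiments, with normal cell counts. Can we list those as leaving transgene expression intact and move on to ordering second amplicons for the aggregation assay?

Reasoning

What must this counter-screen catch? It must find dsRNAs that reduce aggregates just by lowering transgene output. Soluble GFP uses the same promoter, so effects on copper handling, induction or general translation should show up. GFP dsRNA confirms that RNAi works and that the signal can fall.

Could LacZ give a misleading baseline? It could. Flies have no lacZ gene, but long dsRNA is diced into short pieces, and this one has a predicted match to a fly transcript. If silencing that transcript lowers GFP, a hit that lowers it equally will score as harmless. Tight replicates would all share the error.

How much could that cost? Suppose, for illustration, that LacZ wells give 80% of the neutral signal. A hit identical to them has lost 20%. One at the edge of the filter gives 0.8 times 0.9, so it has lost 28%. Aggregation depends strongly on concentration, so that alone might explain the suppression.

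Would second amplicons catch it? No. A gene that really supports expression will reduce aggregates with either amplicon. You would pay to confirm artifacts and then study them as aggregation genes.

I would hold the order and have the quote include two additions to each plate, induced like the rest: wells without dsRNA, and an unrelated, dose-matched control with no predicted matches. If LacZ agrees with both well within 10%, go ahead. If only LacZ is low, multiply each hit's ratio by LacZ's fraction of the untreated signal as a provisional correction, then retest against the clean control. Order amplicons for the hits that still pass.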